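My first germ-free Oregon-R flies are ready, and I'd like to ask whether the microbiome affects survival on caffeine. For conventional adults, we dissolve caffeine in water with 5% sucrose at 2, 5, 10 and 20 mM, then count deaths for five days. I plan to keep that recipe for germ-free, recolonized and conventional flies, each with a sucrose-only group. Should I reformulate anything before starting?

Your caffeine is delivered in water, so you can keep the recipe as it is. Reformulation matters when a compound is carried in DMSO. At 2.5%, that solvent can kill germ-free adults while sparing conventional ones, so the microbes seem to be detoxifying the compound. In that case you would start near 0.25% and verify the vehicle in every microbial condition. Your solutions contain no DMSO, and your sucrose-only groups already serve as the vehicle controls.

Go ahead with the same four doses. Check that the 20 mM solution has dissolved, filter-sterilize all the solutions, and feed the three groups from the same batches. Run age-matched flies side by side in replicate vials, and confirm their microbial status as usual. Record males and females separately, because their lethal concentrations may differ.

For the analysis, compare each dose with the sucrose-only flies of the same microbial condition, since baseline survival may vary. Then compare the size of the caffeine effect across the three conditions.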